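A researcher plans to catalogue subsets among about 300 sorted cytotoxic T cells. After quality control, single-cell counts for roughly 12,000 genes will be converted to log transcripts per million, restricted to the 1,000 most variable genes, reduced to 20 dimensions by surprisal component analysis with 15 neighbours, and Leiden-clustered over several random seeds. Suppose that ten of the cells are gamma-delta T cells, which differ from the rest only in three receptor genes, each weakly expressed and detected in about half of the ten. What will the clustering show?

Surprisal component analysis can emphasize rare populations, but only through genes it receives, so the variable-gene filter matters here. Each receptor gene is weakly detected in about five of 300 cells and is otherwise zero. Such genes contribute little variance and will probably miss the top 1,000, although a ranking adjusted for mean expression might retain some. Because these three genes are the only difference, losing them leaves nothing to identify the gamma-delta cells, whatever the random seed.

Keeping them would help but would not ensure recovery. Assuming independent detection, only about half of the ten cells would show two or more markers, and the initial 15-cell neighbourhoods would be determined mostly by other genes. The researcher should inspect the receptor genes directly in the unfiltered counts, or identify these cells by surface staining.

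The clustering will most likely show no gamma-delta subset. The ten cells will be scattered among clusters defined by other variation, and the catalogue will miss them despite their presence.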